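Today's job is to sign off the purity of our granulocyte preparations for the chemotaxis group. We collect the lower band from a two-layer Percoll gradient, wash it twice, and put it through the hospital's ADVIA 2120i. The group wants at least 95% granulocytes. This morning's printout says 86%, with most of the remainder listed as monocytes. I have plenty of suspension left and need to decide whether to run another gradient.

I need a purity measurement that ignores peroxidase. This model, like the ADVIA 120, classifies cells by that stain, and density separation makes neutrophils release myeloperoxidase. Some of my supposed monocytes may simply be pale neutrophils, and another gradient could deplete them further. I will keep the baso-channel total, which relies on nuclei, then stain a cytospin and classify 400 cells. Granulocytes divided by all leukocytes counted gives my purity. If that lands near 95%, I will settle it by flow cytometry with lineage markers before deciding.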